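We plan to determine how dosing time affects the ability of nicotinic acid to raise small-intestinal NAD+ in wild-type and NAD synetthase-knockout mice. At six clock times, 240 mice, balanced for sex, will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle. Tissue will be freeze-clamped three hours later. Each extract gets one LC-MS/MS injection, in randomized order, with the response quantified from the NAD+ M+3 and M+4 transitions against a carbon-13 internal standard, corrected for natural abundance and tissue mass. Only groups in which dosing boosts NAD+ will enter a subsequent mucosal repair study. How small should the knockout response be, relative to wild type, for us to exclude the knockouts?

A cutoff relative to wild type would work if your signal measured how much NAD+ the dose adds, so that link needs examining first. Redox cycling removes the deuterium at ring position 4, but counting both M+3 and M+4 covers that. Freeze-clamping limits degradation, and randomized injections keep drift from posing as a time-of-day effect.

Labeled NAD+, however, reports where the molecules came from. It equals the net gain only if the unlabeled pool is the same in dosed and vehicle mice. Small-intestinal NAD+ turns over within hours or less, so by three hours a large dose could replace much of the pool without enlarging it. Vehicle mice have essentially no label after correction, making any incorporation look like a boost. Differences between clock times could likewise reflect turnover alone.

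The knockouts should incorporate little, because their pathway from nicotinic acid stops at NAAD, although gut bacteria could supply some labeled nicotinamide. Even so, the ratio cannot tell you who benefits. A large wild-type signal could be pure replacement, while a small knockout signal could be a real addition. With one injection recording only the listed transitions, you could not recover that distinction afterward.

The block also creates an analytical risk. Knockouts should accumulate d4-NAAD, which has the nominal mass of NAD+ M+5. That largely misses your analyte channels, but if your standard carries five carbon-13 atoms, coelution and a shared fragment could inflate its signal and depress the knockout values.

No percentage of the wild-type response is therefore a safe cutoff, and using one risks advancing groups whose NAD+ never rose. Before running the extracts, add unlabeled NAD+ and the remaining isotopologues to the same method, and confirm that NAAD separates chromatographically. Then compare total NAD+ with vehicle within each genotype and clock time, and exclude the knockouts if the confidence interval for their increase falls below the smallest gain you consider relevant to repair.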